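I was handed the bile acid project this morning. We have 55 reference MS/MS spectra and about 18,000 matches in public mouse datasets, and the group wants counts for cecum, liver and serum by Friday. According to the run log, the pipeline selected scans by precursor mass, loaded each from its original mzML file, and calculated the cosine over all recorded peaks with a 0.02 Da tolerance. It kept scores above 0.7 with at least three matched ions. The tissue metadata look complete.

The usual route is to trust the reported cosine, attach the metadata and count, and its weakness is that the score may come from simplified spectra. That happens with fast indexed tools such as FASST, where conflicting peaks can go unseen and counts can swell severalfold. With that kind of export, I would fetch every raw spectrum and score it again first.

So where did my scores come from? The log says they were calculated from the original files using all recorded peaks. Selecting by precursor mass only decided which scans to compare, and it removed no fragments. These are already raw cosines, and a second pass would reproduce them.

I will use the table as it stands. I will join the tissue labels, collapse repeated scans so that each bile acid counts once per sample, and plot positive samples as a fraction of those searched in each tissue. The legend will give the thresholds and call the assignments putative, since bile acid isomers often fragment alike.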